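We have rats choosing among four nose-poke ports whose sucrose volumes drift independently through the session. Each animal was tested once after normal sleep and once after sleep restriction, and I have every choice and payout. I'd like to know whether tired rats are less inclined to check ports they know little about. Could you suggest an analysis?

You will need to separate information seeking from habit. Recently visited ports are also the best known, so a rat that keeps returning seems to avoid uncertainty. The customary bonus for the last choice misses habits spanning several trials. If sleep loss weakens those habits, a real drop in exploration can be concealed.

1. Track each port's expected payout μ with a Kalman filter.
2. Give each port a choice trace, zeroed every session. After each poke, update all four by H ← H + α(c − H), where c is 1 for the chosen port and 0 otherwise.
3. Let U count the distinct other ports visited since this one was last chosen, assigning 3 to unvisited ports.
4. Using pre-choice values, fit P(i) ∝ exp[β(μ_i + φU_i + ρH_i)].
5. Estimate hierarchical sleep effects on β, φ, ρ and logit α, so that both the strength and duration of habit can change.

The shift in φ answers your question. Check that this suits rats by cross-validating, within each condition, the trace against α = 1, crossed with the count against Kalman uncertainty. Report the shift under all four models.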